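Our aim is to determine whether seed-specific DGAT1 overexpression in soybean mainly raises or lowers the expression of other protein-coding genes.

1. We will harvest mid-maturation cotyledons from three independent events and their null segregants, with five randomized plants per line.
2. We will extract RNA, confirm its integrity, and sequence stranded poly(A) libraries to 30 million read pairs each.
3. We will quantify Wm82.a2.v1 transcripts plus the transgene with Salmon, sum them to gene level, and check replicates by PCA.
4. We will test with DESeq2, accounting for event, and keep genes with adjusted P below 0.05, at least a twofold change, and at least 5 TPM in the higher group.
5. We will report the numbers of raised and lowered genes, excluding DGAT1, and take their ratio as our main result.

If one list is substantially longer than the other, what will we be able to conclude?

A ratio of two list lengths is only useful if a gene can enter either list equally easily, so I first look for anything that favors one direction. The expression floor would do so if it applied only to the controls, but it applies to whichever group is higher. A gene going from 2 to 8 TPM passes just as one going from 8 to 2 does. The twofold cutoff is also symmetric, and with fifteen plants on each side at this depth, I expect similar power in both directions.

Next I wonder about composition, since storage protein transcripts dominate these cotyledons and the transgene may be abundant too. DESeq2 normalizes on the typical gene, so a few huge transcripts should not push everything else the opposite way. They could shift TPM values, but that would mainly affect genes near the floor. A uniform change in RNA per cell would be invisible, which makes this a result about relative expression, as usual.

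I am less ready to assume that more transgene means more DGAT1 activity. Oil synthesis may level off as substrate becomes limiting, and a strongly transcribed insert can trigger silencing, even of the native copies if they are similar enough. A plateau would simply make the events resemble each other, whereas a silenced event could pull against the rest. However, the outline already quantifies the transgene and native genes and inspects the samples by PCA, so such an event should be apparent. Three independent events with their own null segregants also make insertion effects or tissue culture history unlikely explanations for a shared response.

That leaves the question of whether everything being counted is a protein-coding gene. Wm82.a2 lists dozens of ribosomal DNA segments as ordinary genes, which has emerged from limited experimental work and which one would not guess from the outline. Some rRNA survives poly(A) selection, and these models collect its reads. If one group contains more, they can pass your significance, fold change and abundance filters together, so that a single difference looks like dozens of genes moving one way.

A longer list would therefore not yet tell you which way DGAT1 mainly pushes expression. I would compare the annotated transcripts with nuclear and organellar rRNA sequences, remove the matching models before normalization and testing, and report the counts with and without them. Ribosomal protein genes make real mRNAs and should stay. I would also plot each library's rRNA fraction by group.

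If the imbalance survives, you can conclude that the large changes among well expressed protein-coding genes mainly run in that direction at this stage. If it disappears, it reflected rRNA content, whose cause would remain open.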